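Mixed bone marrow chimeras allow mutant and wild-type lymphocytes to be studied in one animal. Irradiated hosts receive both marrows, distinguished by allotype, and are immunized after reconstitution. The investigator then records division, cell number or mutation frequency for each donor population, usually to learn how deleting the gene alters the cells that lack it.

Most people first subtract wild type from mutant within each host, perhaps correcting by the gap in control chimeras. Either figure may mainly reflect wild-type cells altered by competition. Instead, prepare mutant:reference and wild-type-littermate:reference groups together, matching reference marrow, allotypes, ratio, dose and immunization. Measure all four populations individually, avoiding shares that sum to 100%. Mutant minus littermate estimates the mutant's change under competition, while the difference between the two reference populations estimates the neighbors' change. Give both confidence intervals, with mice as replicates. Evidence for reference shifts is narrow, so check that yours recur across experiments.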